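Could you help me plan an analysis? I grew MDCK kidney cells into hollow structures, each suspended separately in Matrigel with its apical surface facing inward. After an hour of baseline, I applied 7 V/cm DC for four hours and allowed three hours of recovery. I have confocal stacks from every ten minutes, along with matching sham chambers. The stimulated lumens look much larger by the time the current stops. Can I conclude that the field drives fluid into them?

Yes, the ordinary comparison of lumen volumes will answer that.

Volume can mislead when the lumen belongs to a dome attached to a monolayer. A DC field makes that sheet migrate, probably damaging the rim, so the dome can empty despite inward transport. Migration then has to be stalled before volume can be interpreted. Your structures are separate cysts in gel, with no surrounding sheet to pull on them, so you need no migration inhibitor.

1. Segment each lumen in every stack, and multiply its summed slice areas by the slice spacing.
2. Divide each volume by that cyst's mean baseline volume.
3. Plot the stimulated and sham time courses through recovery, and compare them at the end of stimulation, using independent chambers as replicates.
4. Record any ruptures separately, although bursting is mainly a concern nearer 10 V/cm.

If the stimulated cysts gain more volume than the shams, report net fluid entry caused by the field. Given their orientation, that fluid has moved from the basal side to the apical side.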